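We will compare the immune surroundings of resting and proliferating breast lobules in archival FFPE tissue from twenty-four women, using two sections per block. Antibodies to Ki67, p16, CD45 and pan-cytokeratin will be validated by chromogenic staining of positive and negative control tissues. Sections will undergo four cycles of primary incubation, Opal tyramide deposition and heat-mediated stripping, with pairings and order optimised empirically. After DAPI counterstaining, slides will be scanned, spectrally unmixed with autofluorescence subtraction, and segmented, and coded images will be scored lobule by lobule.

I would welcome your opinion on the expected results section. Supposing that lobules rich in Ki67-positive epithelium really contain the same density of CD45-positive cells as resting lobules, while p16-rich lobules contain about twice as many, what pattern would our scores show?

The scores depend on recognising Ki67-positive and p16-positive epithelium and then counting nearby leukocytes, so the relevant question is whether multiplexing could alter those assignments. Repeated heating can weaken an epitope, and earlier tyramide deposits can shield a neighbouring one. To erase a twofold difference, however, these effects would have to hide about half the leukocytes selectively in p16-rich lobules. Every lobule on a section receives the same heating, and CD45 is abundant and lies on different cells from the epithelial markers. With staining order optimised, modest changes in brightness are much likelier than selective loss on that scale.

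Incomplete stripping or spectral crosstalk could instead place p16 signal in the CD45 channel and manufacture an association. That would require false leukocytes to be about as numerous as real ones. They would also be conspicuous as cytokeratin-positive cells with a nuclear and cytoplasmic pattern copying p16. Optimised pairings, unmixing and autofluorescence subtraction make this unlikely, and single-stain and stripping controls during optimisation would reveal it.

Segmentation may misassign some lymphocytes lying tightly against epithelial cells. These are only part of the lobular immune population, so the error could shift the ratio somewhat but is unlikely to create or remove a doubling.

The scores should therefore reproduce the supposed biology. With CD45-positive cells per unit lobular area in resting lobules set to 1, Ki67-rich lobules should score about 1 and p16-rich lobules about 2. Individual lobules will overlap and baseline densities will vary between women, so the pattern will be clearest in comparisons within each woman. The expected results can state that leukocyte density is associated with epithelial p16 expression but not with proliferation, without implying that p16-positive cells recruit the leukocytes or are necessarily senescent.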